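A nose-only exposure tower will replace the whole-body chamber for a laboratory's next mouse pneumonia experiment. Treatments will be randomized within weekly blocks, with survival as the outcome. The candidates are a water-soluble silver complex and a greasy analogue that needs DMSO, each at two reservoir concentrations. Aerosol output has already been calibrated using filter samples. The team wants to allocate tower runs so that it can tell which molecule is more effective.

Within a block, write survival as S = B(v) + E(c, d) + I(c, d, v). Here B is the baseline in vehicle v, E is compound c's benefit in water at dose d, and I is the vehicle's modification of that benefit.

Subtracting a sham removes only B. Running everything in 10% DMSO therefore yields E + I, with no way to separate them. For soluble silver compounds, I may offset nearly all of E at high dose, reversing the dose response. The evidence is sparse, but changing the apparatus leaves this algebra intact.

Since I is zero in water, run the soluble complex there. Give the analogue the minimum DMSO its top dose requires. To measure both baselines, include both infected shams in every block. To isolate I, add bridging runs of the soluble complex in that DMSO vehicle, at both doses or at least the higher:

I = (bridge survival − DMSO sham survival) − (survival with drug in water − water sham survival).

Estimate this at each dose with a confidence interval, accounting for blocks. The analogue may have a different I, so do not use this value to correct it. If a meaningful interaction remains possible, interpret the comparison as one between formulations.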